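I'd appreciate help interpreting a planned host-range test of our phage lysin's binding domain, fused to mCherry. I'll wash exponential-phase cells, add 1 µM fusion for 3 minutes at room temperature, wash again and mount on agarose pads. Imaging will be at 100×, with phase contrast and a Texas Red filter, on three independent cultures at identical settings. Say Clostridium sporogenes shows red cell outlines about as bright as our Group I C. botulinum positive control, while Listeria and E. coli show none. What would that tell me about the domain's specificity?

Let's ask what, besides binding, could make C. sporogenes look like our positive control. One possibility is the cells' own fluorescence, which need not be equal between species. To fool us, it would have to match a real mCherry signal through a Texas Red filter and sit at the cell edge. Bacterial autofluorescence is usually weak in that channel and spread through the cell, so this is unlikely. An unstained pad would confirm that quickly.

Next, the fusion might stick through mCherry or through general attraction to Gram-positive walls. E. coli helps little here, because its outer membrane hides the peptidoglycan. Listeria is more informative, since it has an exposed Gram-positive wall and stays dark. Its surface chemistry differs from that of clostridia, but mCherry is not generally sticky, and bright outlines surviving a wash would be a lot to attribute to it.

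Finally, does equal brightness mean equal affinity? At 1 µM we may be saturating the sites on both species, so the signal could mostly reflect how many are accessible and how much protein survives washing. That limits a quantitative comparison, but leaves the evidence for binding intact.

We would therefore conclude that the domain binds C. sporogenes about as well as Group I C. botulinum under these conditions. That makes biological sense, because the two are very close relatives and probably share the wall ligand, while toxin production, the traditional distinction between them, need not affect the wall. The domain is selective, since it does not label Listeria or E. coli, but it is not specific to C. botulinum and cannot tell us whether a cell is toxigenic. To find how far its range extends, we would next test more strains of both species, the other C. botulinum groups and more distant clostridia.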